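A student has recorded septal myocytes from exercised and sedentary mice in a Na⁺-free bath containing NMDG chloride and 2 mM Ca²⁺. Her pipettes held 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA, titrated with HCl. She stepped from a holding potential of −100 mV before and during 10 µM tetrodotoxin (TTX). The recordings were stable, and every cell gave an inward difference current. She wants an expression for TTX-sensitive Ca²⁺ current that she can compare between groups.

A hasty comparison of raw amplitudes would count background current as signal and confuse larger cells with higher current density. Both errors can be removed by writing out the contributions at each voltage:

I(control) = I(Ca) + I(mono) + I(background).

Here I(Ca) and I(mono) are the Ca²⁺ and monovalent currents through Na⁺ channels. To the extent that TTX blocks those channels fully, only the background remains, so:

I(control) − I(TTX) = I(Ca) + I(mono).

The last term matters when a pipette contains Cs⁺ or K⁺ and the bath lacks Na⁺. Those ions escape through the channels and can cancel or overwhelm the inward signal. This student's internal cation, however, is N-methyl-D-glucamine (NMDG⁺), which does not permeate, and neither her ATP salt nor her titrant adds a permeant monovalent metal ion. In dialysed cells, I(mono) is effectively zero.

Ordinary subtraction is therefore valid. Dividing by capacitance C gives:

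Ca²⁺ current density = [I(control) − I(TTX)] / C.

She can apply this to her existing recordings and compare the groups' full current–voltage curves.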